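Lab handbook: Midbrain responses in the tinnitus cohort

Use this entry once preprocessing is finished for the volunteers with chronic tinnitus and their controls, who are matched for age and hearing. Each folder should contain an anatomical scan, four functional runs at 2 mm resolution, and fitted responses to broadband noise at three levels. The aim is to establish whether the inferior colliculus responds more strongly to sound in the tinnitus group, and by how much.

Do not rely solely on tracing each colliculus and averaging its most active voxels. An increase found that way can disappear when the same scans are measured with a template and fixed voxels. The outline seems to matter most, and it can affect patients more than controls, so matching does not guarantee cancellation.

1. Prepare an atlas template mask and individual tracings made blind to group. Record which analysis is primary beforehand, so that the results cannot steer the choice.
2. In both masks, select the top 10% of voxels by each level's t-statistic, and again by one omnibus F-test of all levels against baseline. Use the F-selected set for level comparisons and connectivity, because it keeps the tissue constant.
3. Add a whole-mask average or select from independent runs. The top tenth of a template colliculus is only about three voxels, which noise can easily influence.
4. For every combination, compute 100 × mean condition coefficient / mean baseline signal in the same voxels. This puts all results in percent signal change.
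5. Tabulate both group means and their difference with its confidence interval, keeping participants and model unchanged. Swap the outline while holding the selection rule constant, then do the reverse, so that any disagreement can be located.
6. Calculate traced minus template amplitude for each person and compare these values between groups. This tests the group-by-method interaction, which a loss of significance does not establish.
7. If results disagree, compare mask volume, registration and temporal signal-to-noise between groups, and check that selected voxels lie within the nucleus. Tracings might include vessels, while templates might miss misregistered peaks.

Claim a difference firmly only when its direction and approximate size survive both outlines. Otherwise call it method-dependent, or provisional if only one was tried. Even a stable increase may reflect reduced sound tolerance. The evidence behind this precaution is limited and does not show which outline is more accurate, so run the comparison for each cohort.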